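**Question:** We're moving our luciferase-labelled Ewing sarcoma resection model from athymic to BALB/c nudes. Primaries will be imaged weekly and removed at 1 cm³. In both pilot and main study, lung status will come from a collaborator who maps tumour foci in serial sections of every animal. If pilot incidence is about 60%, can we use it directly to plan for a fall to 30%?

**Best answer:** A light-emitting label and a new host raise the question of whether positives must clear a brightness threshold to be counted. Where they must, weak cases disappear. Ewing metastases visible in athymic nudes can be too small to image in BALB/c nudes, without evidently affecting fewer mice. Not every lab finds this, so people scoring light need to check it against histology.

But brightness never enters your lung score. Every animal is sectioned, and the pilot measures the same endpoint as the main study.

Use the ordinary two-proportion calculation. For 60% versus 30%, with 80% power at two-sided 5% significance, you need about 42 evaluable mice per arm, plus your usual allowance for losses.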